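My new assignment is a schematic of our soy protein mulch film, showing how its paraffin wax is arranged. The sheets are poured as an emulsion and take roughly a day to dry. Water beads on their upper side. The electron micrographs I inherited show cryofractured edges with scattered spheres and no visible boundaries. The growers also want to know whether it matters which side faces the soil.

The standard drawing is a rectangle filled with dots, yet these micrographs cannot justify it. Their contrast comes largely from bumps and hollows, so paraffin skins could be present without any visible boundary. That would matter to the growers.

I need a marker that follows the wax. I'll color the paraffin with Sudan III, emulsify it and pour sheets as usual, along with wax-free ones. Spare emulsion will stand at the drying temperature for the whole drying period. A red cream would warn of separation, though it would not clear the tray side.

The deciding observation will be sections under differential interference contrast, near 200×. Does either edge carry a red band that the control lacks? Afterward I'll examine both faces by SEM in several places, since deposits may be patchy. Water beading settles little, because roughness affects it too.

If bands appear, I'll draw them along with the interior dots. Dots alone require stain across the thickness and matching surface findings. Missed layering is only thinly documented, so I won't draw skins on suspicion either.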